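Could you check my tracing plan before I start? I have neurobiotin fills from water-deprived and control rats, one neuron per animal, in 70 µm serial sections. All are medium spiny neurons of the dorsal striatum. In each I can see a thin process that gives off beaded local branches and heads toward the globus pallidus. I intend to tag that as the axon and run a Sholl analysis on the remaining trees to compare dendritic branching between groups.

Go ahead as planned, excluding the axon and its local branches from the Sholl counts. Calling everything else dendrite goes wrong when a cell sends out several independent axon-like processes, as hypothalamic vasopressin magnocellular neurons can. Your cells are medium spiny neurons, which have one axon and dendrites readily recognized by their dense spines. The beaded branches you describe come from that axon, so they are ordinary collaterals. Center the shells on each soma, keep their spacing the same in both groups, and compare dendritic intersections at each radius.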